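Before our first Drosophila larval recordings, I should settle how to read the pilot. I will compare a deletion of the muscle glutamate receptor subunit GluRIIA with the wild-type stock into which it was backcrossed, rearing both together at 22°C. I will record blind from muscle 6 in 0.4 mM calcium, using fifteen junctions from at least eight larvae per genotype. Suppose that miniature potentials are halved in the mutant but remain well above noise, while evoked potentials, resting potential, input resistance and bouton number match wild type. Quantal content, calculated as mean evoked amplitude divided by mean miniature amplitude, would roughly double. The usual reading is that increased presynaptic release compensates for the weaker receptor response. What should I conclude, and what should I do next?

Let's start with a single vesicle and see whether anything could fake that doubling. Its glutamate reaches receptors lacking GluRIIA and produces a smaller potential. A leakier or depolarized muscle could also shrink that potential, but input resistance and resting potential match. Backcrossing and shared rearing make background and temperature unlikely explanations.

That event then has to be detected. If small miniatures vanished into noise, the mutant mean would be biased, but yours remain well above it. Missing the smallest would in any case inflate the mean and understate the rise in quantal content.

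Now stimulate the nerve so that many vesicles act together. Potentials sum nonlinearly as the driving force falls, which can distort a simple ratio. Here the low calcium limits that problem, and both genotypes reach the same evoked amplitude from the same resting potential. A standard correction would therefore change both estimates about equally and leave the doubling intact. Low calcium also makes it unlikely that the evoked responses match because both have hit a ceiling.

Are the miniatures representative of the evoked quanta? I know that muscle 6 receives two excitatory motor inputs, and spontaneous and evoked events need not sample them equally. That could shift the exact factor, and it prevents assigning the change to one input. It would take a large selective mismatch to explain away the whole effect, however, and nothing here points to one. Extra boutons are excluded by your counts, while blind recording across at least eight larvae makes a few unusual preparations an unlikely cause.

So I would accept the usual reading with good confidence. These results would indicate that the junction releases roughly twice as many quanta per stimulus, compensating for the weaker response to each, which also agrees with what I know of this mutant. Whether release probability or the available vesicle pool increases is a later question. Run the pilot as designed, and if the numbers come out this way, report presynaptic homeostatic compensation.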